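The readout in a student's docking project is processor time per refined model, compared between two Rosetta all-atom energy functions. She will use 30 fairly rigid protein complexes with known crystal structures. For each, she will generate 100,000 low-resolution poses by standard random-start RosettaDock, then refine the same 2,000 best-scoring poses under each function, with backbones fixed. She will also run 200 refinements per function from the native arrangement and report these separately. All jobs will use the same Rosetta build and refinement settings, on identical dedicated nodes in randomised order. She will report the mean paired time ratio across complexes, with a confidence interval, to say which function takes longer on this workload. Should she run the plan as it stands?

The claim sought is a narrow one about processor time, so the plan should be judged on whether anything besides the energy function could produce a difference, or whether the timing would misrepresent the stated workload.

The low-resolution stage supplies starting poses, but it also decides what kind of structures get refined. Even 100,000 random starts may yield few near-native poses, and the low-resolution score may favour large or clashing interfaces that are expensive to repack. That could undermine a comparison of docking accuracy. Here, both functions receive the same 2,000 poses, and a wrong pose is a legitimate part of a docking workload. The native-start runs cover a different regime, and reporting them separately keeps them from distorting the main result.

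The energy function also does more than assign a score. It steers side-chain packing, minimiser convergence and Monte Carlo acceptance, and can affect whether a trajectory passes any score filters. Identical settings therefore need not produce identical numbers of calculations, and a function that is cheaper per evaluation could be slower per model. This would matter if she claimed to measure the cost of one evaluation. Since she is asking how long refinement takes, those differences belong in the answer.

Fixing the backbones removes work as well as flexibility, so the ratio might not carry over to flexible refinement. However, the restriction applies to both functions, suits fairly rigid complexes and is part of the workload she names. Loading parameters and writing structures add some time, but shared overhead would pull the ratio towards one without reversing which function is slower. The common build, identical dedicated nodes and randomised order deal with compiler differences, competing jobs and drift.

Finally, thousands of models from one complex are not independent evidence about other complexes. Taking paired ratios across the 30 complexes uses the right unit and stops the largest proteins from dominating simply through their size. An arithmetic mean of ratios depends somewhat on which function is the denominator, but that affects the verdict only if the ratios scatter on both sides of one, which she will see in her 30 values.

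None of these considerations defeats the comparison she intends to report. She should run the plan as it stands.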